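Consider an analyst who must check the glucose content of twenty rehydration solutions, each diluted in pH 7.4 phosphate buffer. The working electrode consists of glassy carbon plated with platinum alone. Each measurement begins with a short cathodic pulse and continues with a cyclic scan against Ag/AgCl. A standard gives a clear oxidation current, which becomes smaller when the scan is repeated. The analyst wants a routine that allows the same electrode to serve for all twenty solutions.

The choice of cleaning step depends on which metal oxidizes the sugar. When platinum supplies hydroxide and nickel reacts with glucose, a hold near −0.2 V for 60 s is appropriate, probably because it releases gluconate from oxidized nickel. This electrode contains no nickel. Glucose reacts on the platinum itself and leaves adsorbed residues there, so the established treatment, brief anodic cleaning, is the right one.

The analyst proceeds as follows.

1. Cycle the electrode in plain buffer until successive traces overlap. Note where platinum oxide forms, where it is reduced, and where gas evolution begins.
2. Measure a standard with the usual pulse and scan, keeping the solution still and the timing fixed.
3. Step briefly into the oxide region to oxidize the residues. About +1.0 V for a second is a reasonable first setting, to be adjusted against the buffer trace so that oxygen evolution stays slight.
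4. Step below the oxide reduction peak, for example to −0.4 V for a few seconds. The oxide is a poor catalyst for glucose oxidation, so the bare metal must be restored before another reading.
5. Replace the solution and repeat the highest standard several times. If its current still declines, adjust the length or potential of the anodic step. Use the mildest treatment that gives a steady response, since prolonged oxidation and reduction can roughen or dissolve the plating.
6. Calibrate with the blank-subtracted oxidation current at a fixed potential, using the identical sequence for every standard. Dilute the samples into the linear range, and match the standards to their salt content, because chloride suppresses glucose oxidation on platinum.
7. Measure the samples, placing a blank and a check standard at intervals, and confirm recovery from a spiked sample.

If the checks remain steady and the spike is recovered, the twenty results can be read directly from the calibration.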